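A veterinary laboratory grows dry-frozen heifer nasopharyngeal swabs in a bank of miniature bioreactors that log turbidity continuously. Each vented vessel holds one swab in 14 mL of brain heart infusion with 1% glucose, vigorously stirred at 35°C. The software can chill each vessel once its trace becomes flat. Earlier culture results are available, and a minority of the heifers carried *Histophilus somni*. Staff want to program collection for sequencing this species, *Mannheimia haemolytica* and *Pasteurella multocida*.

**1. Should a flat trace trigger chilling?**

No. Turbidity reports the bulk of the community and can miss continued growth of a rare member. *M. haemolytica* tends to level off early, whereas the other two may peak about four hours after total growth ends. Automatic chilling could sacrifice most of the attainable *H. somni* reads.

**2. Does running on plain air rule out *H. somni*?**

It does not. Its reputation for needing CO₂ and supplements comes from pure cultures, and it can multiply from a swab in this broth. That does not extend to every demanding organism, and *Mycoplasma bovis* is likely to stay scarce.

**3. How should staff choose the setting?**

They should run known positives and negatives, withdrawing 1 mL at the start and two-hourly from hour 8 through at least 16. They then perform species-specific qPCR on equal DNA inputs and plot by culture status, so that negatives cannot mask the carriers. The timer goes where the positive curves are jointly highest. Roughly 14 hours is likely, but support is limited and these reactors need their own check.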